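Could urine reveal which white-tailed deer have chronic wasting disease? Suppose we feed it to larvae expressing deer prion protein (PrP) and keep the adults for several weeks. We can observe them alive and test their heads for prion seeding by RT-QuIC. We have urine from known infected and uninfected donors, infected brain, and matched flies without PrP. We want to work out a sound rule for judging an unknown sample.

Feeding can produce two separate outcomes, harm and detectable seeds. Infected deer blood gives deer-PrP flies the first without the second, hastening climbing decline and death while heads stay negative. Urine remains an open question, but the same split would make a seeding rule miss infected donors. We therefore need an independent measure of harm.

Tap down N flies and wait a fixed time. Score the top zone 1, the middle ½ and the bottom 0. The mean is [top + (N − top − bottom)/2]/N, which simplifies to (N + top − bottom)/(2N).

Age lowers this score anyway, so follow it over time against uninfected urine. Ordinary toxicity could lower it too, so require that non-PrP flies be spared.

It follows that coded known urines and infected brain come first, with survival records and day-40 head RT-QuIC. Troubleshoot failed controls or a wholly blank result, and test more donors if urine seeds. If infected urine gives PrP-dependent harm alone, judge unknowns by climbing and survival regardless of negative heads, and confirm positives in donor tissue.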